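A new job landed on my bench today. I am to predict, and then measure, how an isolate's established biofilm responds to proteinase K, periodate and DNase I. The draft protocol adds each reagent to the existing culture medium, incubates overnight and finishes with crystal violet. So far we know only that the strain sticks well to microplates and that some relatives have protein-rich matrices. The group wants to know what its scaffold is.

My first instinct is to predict a large drop with protease, but the relatives could mislead me even about the direction. I will be measuring approximately the biomass left behind multiplied by its dye uptake per unit. Cutting surface proteins or sugars might loosen the layer without releasing it, so both protease and periodate could give darker wells. That explanation is unproven, and I have no basis for predicting a size.

I should also take DNA seriously. It may be the scaffold even in lactic acid bacteria after two days, and DNase can lower staining in salty spent medium. Age and salt alone are poor reasons to predict no effect.

To sharpen the prediction, I will match biofilm and planktonic cells for density, extract both with cation exchange resin, and read protein-like fluorescence at about 280 nm excitation and 370 nm emission. Similar intensities would suggest routine surface protein and move me towards DNA.

Next I need a time course, with some wells stained when the reagents go in. Otherwise I could mistake interrupted development for removal.

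Each reagent gets cell-free blanks and a control containing everything in its buffer. I must check the protease stock for SDS, which could hold dye by itself. I will photograph all wells before dissolving the stain, looking for spreading.

Then I will compute R = (treated absorbance − its blank)/(buffer control absorbance − its blank) and test for departures from one in either direction. A low R implicates the target in keeping or building biomass. An unchanged R sends me to check reagent activity in that medium. A high R does not show that the polymer is missing, and it calls for attached cell counts or confocal biovolume. Extra biomass would suggest growth or better survival of washing, while the same or less would suggest changed dye binding.

Whatever I find will apply to this strain and this treatment schedule.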